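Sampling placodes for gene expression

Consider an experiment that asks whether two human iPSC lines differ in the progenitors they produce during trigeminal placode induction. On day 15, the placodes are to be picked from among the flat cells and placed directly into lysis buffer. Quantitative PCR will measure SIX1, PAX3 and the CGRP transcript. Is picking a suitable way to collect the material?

Picking is suitable here. It causes trouble when placodes are cultured onward without the surrounding flat cells, since the resulting neurons largely lose CGRP. These placodes go directly into lysis buffer, so they have no period of isolated growth in which to change. Picking also keeps RNA from the flat cells from diluting the progenitor signal. Collect both lines in the same way, work quickly, use independent differentiations as replicates and normalize to stable reference genes. Pick the placodes as planned, and interpret the results as day 15 expression.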